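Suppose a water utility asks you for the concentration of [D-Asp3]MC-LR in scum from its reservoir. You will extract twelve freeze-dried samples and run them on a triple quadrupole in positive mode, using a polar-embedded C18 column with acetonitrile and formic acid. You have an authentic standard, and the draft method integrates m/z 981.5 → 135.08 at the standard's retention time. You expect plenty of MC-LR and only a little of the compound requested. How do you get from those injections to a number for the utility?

The tempting answer is to read the peak area off the calibration line. But ask what that peak can contain. Our analyte lacks a methyl at residue 3. Its isomers, the dmAdda variants, lack one on the Adda backbone instead. They have the same precursor, they give the same 135.08 fragment, and on this column they overlap the analyte. Whenever they are present, that transition counts them as analyte, and even a trace matters if the analyte is scarce.

They are known from extracts of engineered E. coli. For blooms there is only limited evidence of apparent analogues, and usual levels are unknown. So we ask the scum itself.

First, run real extract alongside the standard, recording product ions of 981.5. The standard alone cannot tell you what the reservoir contains.

Second, identify the analyte by all three of its fragments, 539.3, 375.2 and 599.4.

Third, and this is the step to remember, plot 553.3, 361.2 and 585.3 under the same peak. If they rise together beyond anything the standard shows, you have dmAdda variants. With access to high resolution, you can also look for 121.1011, which flags them even when the analyte's 135.1168 is there. Please don't substitute a routine ion ratio, because whether it notices anything depends on the ions you picked.

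Fourth, if you need the analyte separately, try 539.3 as quantifier and 375.2 as qualifier. They work for identification, but they are weak at low levels and their quantitative performance is not established. Validate them, with quantitation limits, on your instrument. Also inject a [Dha7]MC-LR standard and confirm that it separates, since it too gives 539.3.

Now decide. Where the three variant fragments are absent and sensitivity is adequate, report the 135.08 result as [D-Asp3]MC-LR. Where they appear, give the utility summed isomers until your selective transition is validated.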